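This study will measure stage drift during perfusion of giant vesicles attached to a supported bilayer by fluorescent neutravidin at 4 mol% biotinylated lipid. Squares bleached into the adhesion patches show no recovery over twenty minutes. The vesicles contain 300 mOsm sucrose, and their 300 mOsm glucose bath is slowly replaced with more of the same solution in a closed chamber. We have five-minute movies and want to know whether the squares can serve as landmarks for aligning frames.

Use the bleached squares as landmarks and align the frames by ordinary cross-correlation. Bonds that show no recovery can still be pushed aside when a hyperosmotic shock opens blisters and stretches them, leaving dark holes. Here the bath stays at 300 mOsm, matching the vesicles, so no osmotic jump exists to drive blistering, and the bleaching result applies throughout the movie. Register each square to its first frame, take the median displacement across patches as the stage drift, and subtract it. Report the scatter among patches as the alignment uncertainty.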